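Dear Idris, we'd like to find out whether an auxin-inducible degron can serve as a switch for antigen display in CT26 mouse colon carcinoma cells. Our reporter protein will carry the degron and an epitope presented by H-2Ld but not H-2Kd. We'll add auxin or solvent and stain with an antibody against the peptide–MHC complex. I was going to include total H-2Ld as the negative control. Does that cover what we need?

Use H-2Kd as that control instead. Degrading an antigen can lift its presenting allotype's total, an effect established only for H-2Kb with a model antigen in BMC-2 macrophages but cheap to accommodate here. Report H-2Ld separately, without dividing by it or expecting it to hold still, or you may understate or dismiss a working switch. Also treat reporter-free cells and cells with degron-free reporter. Subtract reporter-free staining from the complex signal and compare auxin with solvent. Accept the switch if display rises only with the degron, while H-2Kd and reporter-free totals stay level.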